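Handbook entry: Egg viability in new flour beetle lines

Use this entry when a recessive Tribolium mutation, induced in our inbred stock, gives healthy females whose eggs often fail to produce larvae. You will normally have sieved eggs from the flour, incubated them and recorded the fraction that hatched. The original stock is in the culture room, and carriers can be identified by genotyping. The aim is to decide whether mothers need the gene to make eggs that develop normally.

An unhatched egg can reflect either the mutation or recessive defects fixed during inbreeding. The original stock may therefore hatch as badly as the mutant, for a different reason.

1. Mate homozygous mutants, heterozygous sisters from an outcross and original-stock females to one wild-type strain. You need both controls, because the original stock can hide an effect, while heterozygotes can exaggerate it by masking background defects. Combine two independent alleles if possible, to complement unrelated mutations.

2. Score 300 to 400 eggs per genotype once hatching has finished. Compare the controls first. If they differ substantially, hatching cannot establish a partial maternal effect.

3. Fix short collections at two ages during cleavage, aiming for at least 150 eggs per cross, and stain with DAPI. This matters most, because it separates failures that look alike in the dish. Choose the ages with a pilot on healthy beetles.

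4. Assign each egg a cycle, using cycle ≈ 1 + log2(nuclei) while divisions are synchronous, and surface nuclei thereafter.

5. Fit an ordinal logistic regression of cycle on maternal genotype and collection time. To allow for three pairwise comparisons, test the P values, smallest first, against 0.0167, 0.025 and 0.05, stopping at the first failure.

6. Use the controls to find where original-stock embryos stall. Remove embryos stalled there from every genotype, so that all are treated alike, and refit. Report both fits and the fractions removed.

7. Accept a maternal effect if the controls now agree and the mutant differs from each. If it resembles the original stock, background remains a sufficient explanation.

Defects acting at the same stage require outcrossing or transgenic rescue. Never subtract the original stock's failure rate, since the lines may no longer share its defect equally. This procedure rests on limited Drosophila evidence, so use step 2 to check your own beetles.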